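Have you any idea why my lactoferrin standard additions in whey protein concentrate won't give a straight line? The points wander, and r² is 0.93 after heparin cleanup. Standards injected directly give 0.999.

Most likely the heparin recovery is varying between portions, often because the columns are overloaded. Whey protein concentrate can carry substantial native lactoferrin, plus lactoperoxidase and other proteins that compete for binding. Overload alone tends to flatten the top of the line, while uneven flow adds scatter. Try loading a fifth as much at about 1 mL/min, without letting the bed dry.

The next candidate is additions that are too small against the native level, so ordinary cleanup variation swamps the slope. Add about 0.5, 1, 1.5 and 2 times the native amount, keeping the total within column capacity. Uneven dissolution is the third possibility, so hydrate one batch for 30 to 60 minutes, centrifuge it, and spike equal aliquots made to the same final volume.

To separate these, clean up three identical unspiked aliquots at your usual load and three at a fifth of it. Better precision or a higher result per gram at the lower load points to overload. If both sets agree within about 3 to 5%, look at spike size and sample preparation. If both scatter, check for incomplete elution with a second salt fraction, and spike a pooled eluate to test whether neighbouring whey peaks are upsetting integration.

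If diluted samples recover consistently at 90 to 110%, you can use external calibration with a spiked check instead.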